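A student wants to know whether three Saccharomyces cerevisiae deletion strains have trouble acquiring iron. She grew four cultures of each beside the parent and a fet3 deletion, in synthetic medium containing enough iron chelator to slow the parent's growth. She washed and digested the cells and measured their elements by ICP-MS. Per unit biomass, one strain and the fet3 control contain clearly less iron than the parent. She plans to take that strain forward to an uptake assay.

**When can iron content mislead?**

In nutrient-sufficient medium, uptake mutants may keep Fe, Cu, Co, Mn and Zn normal while molybdenum rises, though evidence is thin. There, select high Mo alongside low Fe or Cu, suspecting iron or copper shortage first and mitochondria next.

**Does that apply here?**

No. The chelator makes iron limiting, so there is no ample supply to mask poor uptake, and the fet3 control shows the expected drop.

**What should she do?**

She should read low iron at face value and run her uptake assay.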